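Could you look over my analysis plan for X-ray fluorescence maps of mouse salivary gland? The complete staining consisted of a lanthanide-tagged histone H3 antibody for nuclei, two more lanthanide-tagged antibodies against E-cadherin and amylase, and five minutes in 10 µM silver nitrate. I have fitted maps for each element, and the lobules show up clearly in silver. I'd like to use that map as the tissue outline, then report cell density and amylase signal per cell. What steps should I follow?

Your plan is sound. Silver counterstaining is a concern when it follows an iridium DNA intercalator, because the two can form flakes that add false signal to both the outline and the nuclear channel. Your nuclei were labeled with a lanthanide-tagged antibody, and the sections received no iridium. That problem cannot arise here, so use the silver map as you intended.

1. Correct the fitted maps for incident beam intensity and dwell time, if the beamline software has not already done so.

2. View the channels together and mark folds, tears and debris for exclusion, as you would with any section.

3. Smooth the silver map lightly and choose a threshold that separates tissue from bare support. Leave true duct lumens and spaces between lobules outside the mask. Apply the same rule to every section.

4. Calculate tissue area by multiplying the number of pixels in the mask by the area of one pixel, leaving out the regions you marked.

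5. Detect nuclei in the histone H3 map within that mask. Split touching nuclei, and check several fields by eye.

6. Grow cell regions outward from the nuclei. Let E-cadherin guide the borders between epithelial cells, and stop growth at the edge of the silver mask. Set a maximum distance so that a cell cannot absorb neighbors whose nuclei lie outside the section.

7. Average the amylase tag's signal within each cell, using the corrected intensities without any display scaling.

8. Divide the nuclear count by the tissue area, and report it as nuclear profiles per square millimeter. Summarize both measurements by animal before comparing groups.

9. Draw the finished boundaries over the original maps. Confirm that they follow the tissue and that strong amylase signal falls in secretory cells where you expect it.

You can do all of this with the maps you already have, without restaining.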